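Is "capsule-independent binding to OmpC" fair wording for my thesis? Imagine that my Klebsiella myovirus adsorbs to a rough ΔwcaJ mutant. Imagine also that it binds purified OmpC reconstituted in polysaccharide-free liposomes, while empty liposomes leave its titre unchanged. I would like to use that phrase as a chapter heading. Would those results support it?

They would. If the mutant were your only evidence, I would hesitate, since rough Klebsiella knockouts can still carry large polysaccharide and adsorb phage. That finding varies from lab to lab, and you would have to check by comparing mutants at 10 and 60 minutes and examining their polysaccharide.

Your liposomes answer the question directly, though. They contain no capsule, and they would capture phage only when OmpC is present. Nothing left on the mutant's surface could change that reading. Use the heading, and lead the chapter with the liposome experiment.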